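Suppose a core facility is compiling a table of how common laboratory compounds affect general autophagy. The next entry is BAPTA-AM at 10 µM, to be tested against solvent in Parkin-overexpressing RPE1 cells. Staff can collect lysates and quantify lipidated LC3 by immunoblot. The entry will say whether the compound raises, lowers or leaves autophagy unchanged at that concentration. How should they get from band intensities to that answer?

This dose misleads when its block of mitochondrial clearance is read as a mitophagy-specific need for Ca²⁺, since it also reduces general flux in these cells. Here the compound's effect on general autophagy is itself the question. Reduced flux would be the answer, so the standard assay at 10 µM applies.

Start with how the band arises. Lipidated LC3 is made as autophagosomes form, and some is destroyed when they reach lysosomes. Over a time t, its level is approximately

L = L₀ + P − D,

where L₀ is the starting amount, P is net production and D is lysosomal degradation. A strong band could mean high P or low D, so one lane cannot give flux.

Bafilomycin A1 blocks lysosomal degradation. Provided that the block is complete and brief enough to leave production about the same, a matched well contains

L(baf) = L₀ + P.

Subtraction gives L(baf) − L = D, the amount that would have been degraded. The procedure follows from this.

1. Prepare four conditions: solvent and 10 µM BAPTA-AM, each with and without 200 nM bafilomycin A1. Match cell density, solvent concentration and timing.
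2. Harvest together after the same short interval, and run all four on one gel.
3. Quantify lipidated LC3 within the linear range, normalising to loading.
4. Confirm that bafilomycin clearly increases the band in solvent wells. Otherwise, repeat the assay.
5. Calculate D for solvent and for compound, then R = D(compound) / D(solvent).
6. Repeat with independent cultures and give R with its uncertainty. A value clearly below one means reduced flux, and one clearly above means increased flux.

Expect a marked reduction. The subtraction does not identify its cause, and the table does not need one. Test at 10 µM and enter the result as the compound's effect in this line.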